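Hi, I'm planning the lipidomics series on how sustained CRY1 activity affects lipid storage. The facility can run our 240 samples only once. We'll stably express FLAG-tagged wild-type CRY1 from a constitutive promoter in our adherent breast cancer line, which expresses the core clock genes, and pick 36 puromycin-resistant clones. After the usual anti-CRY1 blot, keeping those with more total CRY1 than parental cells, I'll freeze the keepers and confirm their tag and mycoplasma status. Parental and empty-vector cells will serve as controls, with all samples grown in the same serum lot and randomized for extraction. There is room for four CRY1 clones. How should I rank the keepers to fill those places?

The ranking depends on what your blot lets through. Anti-CRY1 detects both endogenous and tagged protein, and FLAG adds so little mass that the two may not resolve. Those pools also interact: CRY1 represses CLOCK–BMAL1, which drives the endogenous CRY1 gene. In a line with working feedback, active FLAG-CRY1 should therefore reduce the native protein.

A clone could thus replace much of its regulated CRY1 with a constitutive supply and show no more total protein than parental cells. That is sustained activity at a near-physiological level, arguably your most useful material, and you would discard it. The keepers would be enriched for strong overexpressers, and could include clones that simply have high native CRY1. Checking the tag afterwards removes false positives but cannot recover the discarded clones. Expression of the clock genes doesn't prove that the feedback is strong in your line, but it makes it unsafe to assume there is none.

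Abundance is also a poor ranking criterion, since it doesn't establish repression, and extreme levels may slow growth and alter lipid storage indirectly. Your shared serum lot and randomized extraction cover the main batch effects, empty-vector cells cover selection, and four independent clones give reasonable protection against integration effects. None of these corrects a biased choice of clones before a run you cannot repeat.

I would therefore drop the total-CRY1 cutoff, keep all 36 until you have blotted for FLAG, and rank the positives by function. Measure CLOCK–BMAL1 targets such as DBP, NR1D1 and PER2 by qPCR at matched confluence, sampling a few times across a day after synchronization so that a normal trough isn't mistaken for repression. Give the four places to clones with consistent repression relative to empty vector, preferring moderate expression and normal growth, even if their total CRY1 looks parental.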